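# A catalytically dead DH domain can activate Cdc42

## When a dead fragment raises activity

An overexpressed enzyme fragment with a disabled catalytic site can stimulate the pathway you expected it to block or leave alone. Dbl-family guanine nucleotide exchange factors (GEFs) activate Rho GTPases through their Dbl-homology (DH) domain. In neuron-like PC12 cells, overexpressing the isolated DH domain of the GEF βPIX raises active, GTP-bound Cdc42 whether the domain is wild-type or catalytically dead (L238R/L239R).

Using the dead fragment as your only baseline therefore hides any effect the two forms share. Assuming it is dominant negative could lead you to attribute a phenotype to reduced Cdc42 activity when that activity has risen.

## Competition for myosin II

Removing catalysis need not remove binding. Active non-muscle myosin II appears to bind these GEFs at the DH domain and inhibit them. In PC12 cells, wild-type and dead DH domains of βPIX or Tiam1 reduce the corresponding GEF's association with myosin IIB.

The likely reason for the Cdc42 increase is that the fragment competes for myosin and frees endogenous GEFs. However, active Cdc42 itself dissociates myosin–GEF complexes, so the fragment could instead activate Cdc42 another way, with dissociation following.

## Checking the fragment in your cells

Results differ between labs, so check your own system. Compare Cdc42-GTP, relative to total Cdc42, in cells expressing the dead fragment versus the tag alone, side by side with matched transfection and harvest times. A reproducible change in either direction means the fragment is not inert.

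## Using dead DH domains as controls

Before treating a dead fragment as inert or dominant negative, also ask whether it competes for an inhibitor of the endogenous enzyme. One workable approach is to immunoprecipitate the endogenous GEF with an antibody that binds outside the DH domain, then blot for myosin IIB and the GEF. Less myosin per recovered GEF than with the tag alone shows reduced association, though it does not establish direct competition or activation.

Cdc42 activation isn't established for other dead DH domains or other cells, including primary neurons, nor is a similar effect for other enzymes. That does not make those fragments safe controls: dead βPIX and Tiam1 fragments both produce thin, branched neurites in cultured rat hippocampal neurons. A dead fragment is a reasonable negative control where it has been shown to leave your readout unchanged, or an inhibitor where it has been shown to lower it.

By default, treat a dead DH domain as a perturbation that may raise Cdc42 activity, and use the tag alone as the baseline for both wild-type and dead fragments.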